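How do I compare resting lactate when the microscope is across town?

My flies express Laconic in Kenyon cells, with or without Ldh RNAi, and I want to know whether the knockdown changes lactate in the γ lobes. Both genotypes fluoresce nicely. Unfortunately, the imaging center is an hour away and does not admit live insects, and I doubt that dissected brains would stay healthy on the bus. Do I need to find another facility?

Fix the brains in your own lab and take slides across town. Although you might expect paraformaldehyde to erase the signal, steady-state genotype differences remain readable. After a quick PBS dissection, use ice-cold 4% paraformaldehyde for 30 to 45 minutes, timed identically for everyone. Excite near 458 nm and compare γ lobe YFP/CFP. Knockdown should raise it, indicating less lactate and suggesting that these neurons normally make their own. The approach has had little testing, so bring along brains soaked in 40 mM lactate before fixing. They should read lower than brains soaked in PBS.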